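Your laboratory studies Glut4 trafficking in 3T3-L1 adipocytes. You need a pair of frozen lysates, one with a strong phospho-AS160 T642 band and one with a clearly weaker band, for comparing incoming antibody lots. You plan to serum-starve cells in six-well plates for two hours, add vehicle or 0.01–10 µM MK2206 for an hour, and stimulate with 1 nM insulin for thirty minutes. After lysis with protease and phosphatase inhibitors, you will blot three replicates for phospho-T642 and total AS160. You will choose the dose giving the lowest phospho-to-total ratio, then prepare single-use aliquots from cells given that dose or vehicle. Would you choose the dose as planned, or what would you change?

What we need from this experiment is a reproducible difference between two tubes, so we should judge the selection rule by whether it delivers one. T642 is an insulin-responsive Akt site, and MK2206 inhibits Akt allosterically. Two hours of starvation should lower the basal signal, while 1 nM insulin for thirty minutes should give a good band in well-differentiated adipocytes.

We might worry that a little residual Akt activity can sustain considerable AS160 phosphorylation, making the substrate look less sensitive than the kinase. That would matter if we were choosing the dose from a phospho-Akt blot. Here we read T642 directly, use submaximal insulin and go up to 10 µM, which should be ample. We also only need a clearly weaker band, so incomplete suppression is acceptable.

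The lowest ratio may well fall at the top dose, where off-target effects are more likely. However, we are making no claim about mechanism, and a lysate with less phospho-T642 serves our purpose however it arose. Ninety minutes of exposure is unlikely to cause much cell loss or change AS160 abundance, and the total AS160 blot would reveal either. Picking the minimum from noisy measurements can slightly exaggerate the suppression, but with three replicates, any doses that swap rank will probably be on the same plateau and equally useful.

As for storage, the inhibitors protect the phosphorylation during lysis, and single-use aliquots avoid repeated thawing. Every antibody lot will then see the same material, so variation between differentiations will not enter the comparison.

Let's choose the dose exactly as planned, taking the lowest phospho-to-total ratio and freezing single-use aliflots of lysate from insulin-stimulated cells given that dose or vehicle. We can be quite confident of getting a useful strong and weak pair.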